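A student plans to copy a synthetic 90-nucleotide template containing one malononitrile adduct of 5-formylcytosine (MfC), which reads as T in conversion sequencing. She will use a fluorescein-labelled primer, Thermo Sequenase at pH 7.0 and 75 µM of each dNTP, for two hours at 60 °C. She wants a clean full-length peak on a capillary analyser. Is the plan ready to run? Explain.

Model answer: The template has a site that accepts two different substrates. Wherever rival substrates give intermediates that differ in how easily they continue, their relative supply helps decide how much material reaches the end.

Here the rivals are A and G. Despite the adduct's reputation for reading as T, inserting A is what makes this enzyme pause at pH 7.0. Equal concentrations should put A into a sizeable share of strands, so she risks short peaks that could be mistaken for broken template.

She should first change the mix to favour G, using 37.5 µM dATP and 150 µM dGTP, with the other two left at 75 µM. That recipe rests on templates of about 50 nucleotides, so she should compare stalled and full-length peaks under both mixes. If strong pausing persists, she should lower the dATP:dGTP ratio further, watching for new stops from dATP shortage.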